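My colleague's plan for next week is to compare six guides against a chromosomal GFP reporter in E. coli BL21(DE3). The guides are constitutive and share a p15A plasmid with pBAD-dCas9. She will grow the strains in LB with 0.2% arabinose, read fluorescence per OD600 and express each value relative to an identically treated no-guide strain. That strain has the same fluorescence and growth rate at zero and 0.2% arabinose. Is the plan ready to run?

Yes. Induction becomes a problem when it changes the measurement independently of the guide. That happens with gusA in this host, where 0.2% arabinose lowers GusA activity enough to obscure differences between guides, and screening without it is the default.

Here, the no-guide strain fluoresces and grows equally well at either concentration. The full measurement range is therefore available, and a fall in fluorescence relative to the matched control can be attributed to the guide. Keep the 0.2% arabinose and run the six comparisons as written.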